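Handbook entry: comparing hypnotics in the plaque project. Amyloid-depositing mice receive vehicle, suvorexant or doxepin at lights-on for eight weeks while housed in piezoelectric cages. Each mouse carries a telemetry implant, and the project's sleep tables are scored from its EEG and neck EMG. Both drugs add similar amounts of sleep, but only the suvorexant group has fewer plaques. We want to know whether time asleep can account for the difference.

Piezo sensors infer sleep from stillness and regular breathing, so they can count a sedated, wakeful mouse as sleeping. When doses are matched on that signal, one drug may be credited with more false sleep than another. Our tables come from EEG/EMG, which distinguishes quiet wakefulness from sleep, so analyze them in the usual way.

1. Summarize total, NREM and REM sleep for each mouse by light and dark phase, because daily totals can hide differences in timing.
2. Calculate each drug's gain over vehicle, since this sets the scale for judging a mismatch.
3. Compare the drugs directly on total and NREM sleep, with confidence intervals. A nonsignificant difference alone could simply reflect noisy data.
4. If the intervals exclude differences that are substantial relative to the gain, report that duration alone is insufficient to explain the plaque result. Otherwise, report that the match is uncertain.
5. State that sleep depth may still differ, because equal hours do not establish that a drug acts independently of sleep.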